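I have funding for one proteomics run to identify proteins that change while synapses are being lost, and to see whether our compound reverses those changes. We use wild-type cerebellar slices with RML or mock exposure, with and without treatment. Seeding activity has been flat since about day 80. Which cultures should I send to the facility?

Most people would send slices from the start of the plateau, but those would mainly describe prion-laden tissue before measurable synapse loss. Degeneration in wild-type slices can come about as late as in the animal, some two months after that plateau. Maintain your cultures, which can last 24 weeks, and freeze samples on days 140 and 168, prioritizing the latter. Evidence for this window is limited, so stain companion slices for Syn1 and Rbfox3. Submit a harvest only if its untreated infected slices show loss against equally old mocks.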